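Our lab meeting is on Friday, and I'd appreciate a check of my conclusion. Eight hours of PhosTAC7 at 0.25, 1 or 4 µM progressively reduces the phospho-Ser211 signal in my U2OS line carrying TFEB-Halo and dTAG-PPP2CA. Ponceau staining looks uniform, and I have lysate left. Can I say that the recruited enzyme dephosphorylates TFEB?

Blot the remaining lysate for total TFEB and divide your phospho-signal by the whole smear. Chloroalkane HaloTag-dTAG bridges can deplete TFEB-Halo dose-dependently, so it fades without shifting and mimics phosphate removal on your blot.

Make the claim only if the ratio drops, or the band runs faster, with compound and active enzyme, but not in matched inactive H118Q or dTAG-only cells.

If it just fades, switch to bromoTAG-dTAG and try 100 nM BDPIC for two hours. PPP2CA dephosphorylates TFEB rapidly through this non-covalent link. Validate the tags and ligand afresh for each substrate.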